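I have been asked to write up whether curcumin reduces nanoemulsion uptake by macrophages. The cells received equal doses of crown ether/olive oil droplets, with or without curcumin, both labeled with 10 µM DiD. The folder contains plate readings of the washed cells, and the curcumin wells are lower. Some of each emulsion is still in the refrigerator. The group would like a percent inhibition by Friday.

I should compare the emulsions' own brightness before reporting any inhibition. Curcumin dims DiD in these droplets despite their distant spectra, so I expect lower readings even with equal uptake. After confirming matched oil, cosolvent and processing, I will read both resuspended stocks across dilutions and calculate R = (loaded − blank)/(drug-free − blank). Dividing the background-corrected cell signal ratio by R gives only a provisional correction, since dimming may differ inside cells. For a repeat I will try DiR, which curcumin appears to spare, and check it likewise because the evidence is thin.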